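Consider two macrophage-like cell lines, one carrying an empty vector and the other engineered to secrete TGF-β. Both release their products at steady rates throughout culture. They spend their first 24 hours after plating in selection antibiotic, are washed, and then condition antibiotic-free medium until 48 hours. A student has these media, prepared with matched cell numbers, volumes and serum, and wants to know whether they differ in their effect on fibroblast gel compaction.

Use the 24–48 hour media directly. The justification follows from how a factor accumulates.

Let N cells each secrete it at rate q(t) into volume V. Washing resets its concentration to roughly zero. Neglecting decay and uptake, the concentration at harvest is therefore C = (N/V) × ∫q(t) dt, integrated from the wash to the harvest.

For equally long collections with equal N and V, it follows that C(late)/C(early) = mean late rate/mean early rate.

When secretion comes in an initial burst, as TNF-α does from freshly stimulated M1 cells, this ratio approaches zero. Late medium then loses the factors that distinguish the cultures, and the early mixture has to be measured and recreated without its stimulants.

For these lines, q is constant, so C = Nq × 24 hours/V in either window and the ratio is one. The wash removes the antibiotic, and the cells replenish their products. The student can treat polymerised gels with each medium, include a plain-medium control, and compare 100 × (1 − area/initial area) daily for three days.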